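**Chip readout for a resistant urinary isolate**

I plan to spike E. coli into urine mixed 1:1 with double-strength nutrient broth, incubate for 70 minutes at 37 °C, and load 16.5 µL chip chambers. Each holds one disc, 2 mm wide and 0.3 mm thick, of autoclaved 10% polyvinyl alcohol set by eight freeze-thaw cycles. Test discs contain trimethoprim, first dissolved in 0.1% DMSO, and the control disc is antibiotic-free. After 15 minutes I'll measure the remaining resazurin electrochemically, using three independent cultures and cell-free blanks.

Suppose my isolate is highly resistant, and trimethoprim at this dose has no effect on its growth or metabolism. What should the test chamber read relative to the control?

The test chamber should read the same as the control, within the scatter of your three cultures. Both should give a smaller resazurin current than their cell-free blanks, provided the inoculum is dense enough to use a measurable amount of dye in 15 minutes.

The current reports how much resazurin the bacteria have left unreduced. Both chambers receive the same culture, in the same urine and broth, with the same kind of gel. If trimethoprim leaves metabolism untouched, the cells will consume dye at the same rate in each.

The DMSO is one difference between the discs, and it would matter if it slowed respiration enough to mimic a drug effect. However, each disc has a volume of roughly 0.94 µL. Even if it were made entirely with 0.1% DMSO and released all of it, the chamber would contain only about 0.006%. That is over a hundred times below the 1% or so that E. coli ordinarily tolerates.

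Expect a test-to-control current ratio close to 1, which correctly identifies the isolate as resistant.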